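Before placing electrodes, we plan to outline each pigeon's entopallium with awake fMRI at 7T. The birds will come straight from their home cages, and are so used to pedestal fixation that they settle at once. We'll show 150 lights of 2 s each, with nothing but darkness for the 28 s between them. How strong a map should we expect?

The outcome depends on sustained attention that your procedure does nothing to earn. When a signal predicts nothing, a settled animal stops watching for it, and the missed presentations probably water down the rest. Pigeons this comfortable tend to doze, so your maps may be faint or patchy, and you could pass over good recording sites. How faint is not known.

I would add a drink to each light. Once you have ethical approval, withhold water the night before, supply about 0.2 ml for 1 s per light without requiring any response, and return water after the scan. The advice rests on observation in practice. Under those conditions, expect a peak of around 1%, some 5 s after onset.

A rigidly held head stays almost motionless while the lower jaw drinks. Other sensory and limbic areas will respond too, so don't treat every active voxel as visual. Keep the water, log jaw movements to confirm drinking, and pick your targets only among responsive voxels within the anatomical entopallium.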